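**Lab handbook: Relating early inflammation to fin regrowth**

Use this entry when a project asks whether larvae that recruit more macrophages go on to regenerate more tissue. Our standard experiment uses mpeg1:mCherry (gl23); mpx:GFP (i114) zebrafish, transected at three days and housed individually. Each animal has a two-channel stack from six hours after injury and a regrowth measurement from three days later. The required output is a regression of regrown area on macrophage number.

1. **Establish cell identity before fitting.** The gl23 reporter also marks some neutrophils, so a slope based on all red cells could partly reflect neutrophil recruitment.
2. **Set thresholds on single-transgenic siblings.** This keeps bleed-through from passing as coexpression.
3. **Score slices from the vascular loop to the wound.** Projections merge neighboring cells. Record red-only (R), green-only (G) and evenly double-filled (D) cells. Red cells with green inclusions stay in R, since macrophages engulf debris.
4. **Regress regrowth on R.** List G + D separately as neutrophils, because double-positives have neutrophil shape and movement.
5. **Log D/(R + G + D) for each group.** Expect around a seventh, versus a few percent with color-swapped lines. These guides rest on little evidence, and a flat deduction cannot correct differences between individual fish.
6. **Verify an important association.** Film a few wounds to check that D cells are faster and rounder than R cells. Repeat with a csf1r reporter, omitting pigment cells, to identify macrophages independently.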